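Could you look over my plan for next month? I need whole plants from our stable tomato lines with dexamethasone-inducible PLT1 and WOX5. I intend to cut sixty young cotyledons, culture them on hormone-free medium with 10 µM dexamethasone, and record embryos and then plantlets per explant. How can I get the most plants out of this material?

Change how you deliver the inducer. Spread through the medium, it gives masses of globular structures that stall, for reasons still unsettled. Instead, equilibrate 10 µl alginate beads in liquid culture medium with 10 µM dexamethasone and place them on the cotyledons' upper surfaces, on plates without hormones or dexamethasone. You'll get fewer embryos, but they can become plants. That advantage is known for one construct in Moneyberg+, so watch for it in yours by counting only cotyledonary embryos from about four weeks. Give your sixty explants beads.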